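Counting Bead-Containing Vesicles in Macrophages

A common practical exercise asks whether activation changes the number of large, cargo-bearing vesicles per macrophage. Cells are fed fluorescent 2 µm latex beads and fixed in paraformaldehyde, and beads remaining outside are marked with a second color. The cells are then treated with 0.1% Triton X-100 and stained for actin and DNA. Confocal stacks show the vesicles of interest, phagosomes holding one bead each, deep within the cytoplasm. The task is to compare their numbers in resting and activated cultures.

Before counting any structure, consider whether preparation could have removed it. Large extracellular vesicles perched on a cell are vulnerable because they remain fragile after fixation. Ordinary Triton treatment can strip them away while the parent cell looks intact, so staining their contents calls for far weaker detergent.

The objects in this exercise lie inside the cell. Each is marked by a solid bead that is held in crosslinked cytoplasm and remains there even if lipid is extracted from the surrounding membrane. Standard permeabilization is therefore suitable, and the images can be scored in the ordinary way.

Outline each cell using its actin signal, and inspect the full depth of the stack. Count the beads within that outline, rejecting any that carry the external label. Divide the total by the number of cells examined, including empty cells, to obtain phagosomes per cell. Also record the percentage of cells containing at least one bead. Apply identical criteria to both conditions, and compare averages from independently prepared cultures.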